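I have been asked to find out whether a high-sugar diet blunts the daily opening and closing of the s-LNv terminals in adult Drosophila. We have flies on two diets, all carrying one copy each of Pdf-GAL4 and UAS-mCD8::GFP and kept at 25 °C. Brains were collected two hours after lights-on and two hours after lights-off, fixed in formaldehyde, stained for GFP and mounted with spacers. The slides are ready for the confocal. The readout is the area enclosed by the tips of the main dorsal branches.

Before booking the microscope, I should decide whether these slides still hold what I need. Living s-LNv boutons bear many thin filopodia that are lost on fixation, even when the arbor keeps its shape. If I were counting protrusions, I would need freshly dissected, unfixed brains, imaged straight away in saline by their native fluorescence.

My readout, though, is set by the tips of the main branches. Fixation is suitable for that gross spread, and filopodia do not enter the measurement. It also let us collect many flies within each narrow time window. I will use the slides as planned.

1. I will have someone code them so that I cannot tell diet or collection time, and I will exclude torn or crushed brains before decoding.
2. I will take stacks through the full depth of the dorsal terminal, keeping the objective, voxel size and brain orientation consistent.
3. On each maximum projection, I will mark the main branch tips by one rule, draw the smallest convex polygon around them and record its area in square micrometres.
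4. Where both hemispheres are usable, I will average them, because the brain is the replicate.
5. I will model area using diet, time and their interaction. The quantity of interest is the morning-minus-night difference on high sugar, minus the same difference on control food. I will give it with a confidence interval and plot every brain.

Membrane-targeted reporters and temperature may themselves influence remodelling. Both are matched across these groups, although I would still confirm an important change in shape with cytosolic GFP.

If the daily difference is smaller on high sugar, I can report a reduced change in arbor spread between these two times. Nothing in this question calls for new dissections, so I will start by getting the slides coded.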